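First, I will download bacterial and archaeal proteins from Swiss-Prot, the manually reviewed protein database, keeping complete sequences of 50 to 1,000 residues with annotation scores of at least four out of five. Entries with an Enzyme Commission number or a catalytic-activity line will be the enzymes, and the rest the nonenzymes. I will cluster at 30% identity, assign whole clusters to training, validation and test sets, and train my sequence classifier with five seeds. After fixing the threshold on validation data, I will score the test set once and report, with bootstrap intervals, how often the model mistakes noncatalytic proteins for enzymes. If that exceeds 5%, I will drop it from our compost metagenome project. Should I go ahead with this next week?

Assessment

Close relatives on both sides of the split could flatter the classifier, but assigning whole clusters at 30% identity removes most of that leakage. Fixing the threshold beforehand also keeps the test honest. Compost proteins will be more varied and fragmented than these, which limits what a pass would promise, though it is still reasonable to screen a model on clean sequences first.

The decision rests on the false positive rate, so I need the negatives to be truly noncatalytic. Here they are simply entries missing two annotations. Does a score of four or five make that absence trustworthy? The score reflects how much annotation an entry has, and a protein can earn it through interactions, structure and biological role. Catalysis may appear only in the function text or keywords, as can happen with recombinases, nucleases, GTPases and ATP-driven chaperones. Those proteins would land among the nonenzymes, and a model that recognized them would be marked wrong.

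Could there be enough to matter? Suppose 5% of the negatives are really enzymes, the model flags 80% of those, and its true false positive rate is 3%. The measured rate would be 0.05 times 0.80 plus 0.95 times 0.03, or nearly 7%. Training on the same labels might lower that 80%, but even at 50% the result crosses the cutoff. Bootstrapping would only resample the mistaken labels. I don't know the actual contamination, but I am fairly confident that a few percent is plausible, which risks discarding an acceptable model.

I would go ahead next week only after tightening the negative class. Before training, screen it for catalytic evidence in function text, keywords, Gene Ontology terms and domain assignments, setting ambiguous entries aside. Then hand-check a few hundred randomly chosen test negatives, blind to predictions, to confirm that the remaining contamination is small relative to 5%.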